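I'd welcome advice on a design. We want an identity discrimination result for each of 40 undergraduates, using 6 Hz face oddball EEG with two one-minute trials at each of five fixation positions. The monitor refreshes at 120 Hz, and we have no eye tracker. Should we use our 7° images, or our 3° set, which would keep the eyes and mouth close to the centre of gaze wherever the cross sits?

Timing is the usual worry in frequency tagging, but 120 Hz gives you exactly 20 frames per image. I'm more concerned that one option controls where people look by compressing what they have to see. When a judgement rests on subtle differences and each image lasts a moment, making it smaller can weaken the very signal being measured, possibly because those differences can no longer be extracted in time.

Here that signal is the identity response, and at 3° it sits near threshold for many people. Expect only about one student in seven to be significant at all five positions, against roughly two in three at 7°. Most would pass at some positions and fail at others, so you would see apparent weak discriminators without any assurance that fixation had stopped mattering.

Take the 7° set, since individual detection reaches its plateau at about 6.7°. Put the cross on each eye, just below the nasion, on the nose and on the mouth. Should time allow only one position, just below the nasion is a reasonable compromise, although its advantage is tentative. Retest anyone who misses there at other positions before calling their discrimination weak.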